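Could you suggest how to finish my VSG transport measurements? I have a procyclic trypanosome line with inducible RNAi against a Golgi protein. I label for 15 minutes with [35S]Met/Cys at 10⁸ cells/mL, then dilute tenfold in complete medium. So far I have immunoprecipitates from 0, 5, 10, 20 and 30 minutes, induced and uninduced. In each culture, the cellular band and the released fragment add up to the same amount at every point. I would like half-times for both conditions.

Keep your dilution chase as it is, and extend it to about four hours. Some procyclic RNAi lines expressing VSG go on incorporating label for as long as 30 minutes after dilution. That conceals early loss of full-length protein and calls for cycloheximide in the chase. It shows up as growth in the combined cellular and released signal, however, and yours is constant across that window in both conditions. Your pulse is ending properly, so a translation inhibitor would only add a possible disturbance to trafficking.

1. Grow three independent cultures, and split each into induced and uninduced portions. Handle the pairs identically from labeling onward.
2. Label as before, add nine volumes of prewarmed complete medium, mix, and put the zero sample straight on ice.
3. Take further equal samples, for example at 15, 30, 60, 120, 180 and 240 minutes.
4. Separate cells from medium and immunoprecipitate each. Quantify the bands within the linear range of your detector. The fragment should build up as full-length VSG disappears. If their sum sags later on, look into degradation or incomplete recovery before attributing the loss to transport.
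5. Divide each full-length value by its own time-zero value, and fit F(t) = exp(−kt). Use all the points, including the earliest.
6. Calculate the half-time as ln(2)/k for each condition, with a confidence interval based on the biological replicates.

A longer half-time after induction would indicate a delay somewhere between ER exit and cleavage at the surface, although this assay cannot say at which step. If more than half the full-length protein remains at four hours, describe the fitted half-time as an uncertain extrapolation.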